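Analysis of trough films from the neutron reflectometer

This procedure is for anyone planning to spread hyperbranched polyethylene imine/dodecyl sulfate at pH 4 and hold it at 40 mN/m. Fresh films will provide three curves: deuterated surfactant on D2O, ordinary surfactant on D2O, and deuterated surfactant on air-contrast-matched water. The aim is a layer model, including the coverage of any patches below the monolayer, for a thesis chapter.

Test whether patch coverage can be shared before linking it across curves. In these films, deuterated surfactant on D2O resolves no patches, while the remaining pair jointly fits around 40%.

1. Link thicknesses and monolayer parameters, including bound polymer, with equimolar chains and headgroups. This limits the free parameters.
2. Fit one coverage, then unlink each curve in turn, allowing zero. Keep one coverage if it is about as good, since extra freedom can conceal mistakes.
3. If unlinking clearly helps, retry one coverage with other plausible polymer profiles and proton exchange fractions. Keep it if the misfit clears.
4. If deuterated surfactant on D2O still misfits, allow its patches and the polymer below them to vanish, tying both across the other pair. Write "no structures resolved," because patches could be present unseen.
5. Before attributing anything to deuteration, run ellipsometry on replicate films of every composition at 40 mN/m for independent evidence. Subtract bare liquid signals and average over time. Matching signals implicate the model or sensitivity, and wide scatter decides nothing. Report a real difference only for a reproducible shift matching the fitted change.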